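A microbiologist naturally assumes that bacteria seen on a flow chamber's floor are attached to it. Gentle flow, however, leaves settled clumps in place, and they stain just as biofilm does. A mutant that barely adheres then looks moderately capable. Images that confuse proximity with membership overcount members.

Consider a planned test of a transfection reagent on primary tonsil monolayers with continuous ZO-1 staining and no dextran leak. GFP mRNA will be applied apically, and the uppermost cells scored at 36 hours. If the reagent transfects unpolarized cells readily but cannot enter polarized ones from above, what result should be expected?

The scoring assumes that whatever is uppermost belongs to the sheet. Yet primary cultures can carry their own settled clumps: unpolarized cells above an intact barrier. Where these occur, expect scattered positives, falsely suggesting apical entry. If they form 4% of the culture and a tenth respond, 0.4% of all cells will glow, and favouring the top raises that figure.

The microbiologist flushes loose cells away, but here that could discard cells expelled after real entry. Instead, examine each positive in XZ and YZ confocal views, and total those sharing the junctional belt separately from those overlying it. The first total should be zero for this reagent. Before attributing the second to artifact, test for extrusion using unexposed inserts, earlier time points and apical washes.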